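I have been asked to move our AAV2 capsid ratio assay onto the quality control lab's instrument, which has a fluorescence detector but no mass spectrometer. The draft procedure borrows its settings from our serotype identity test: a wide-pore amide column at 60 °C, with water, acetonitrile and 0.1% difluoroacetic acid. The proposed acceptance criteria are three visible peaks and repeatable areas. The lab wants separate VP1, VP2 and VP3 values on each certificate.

I need to bring that oven down to about 25 °C. Identification by mass tolerates overlap, but fluorescence cannot tell coeluting proteins apart. Heat weakens HILIC retention and merges VP1 into VP2, which can roughly halve their apparent ratio and reverse their ranking while both acceptance criteria still pass.

I will allow for later elution and make VP1/VP2 resolution a criterion. Evidence for this temperature is limited, so I will inject one sample at 25, 45 and 60 °C, checking resolution, recovery and carryover. If overlap remains, our certificates should give VP1 and VP2 combined.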